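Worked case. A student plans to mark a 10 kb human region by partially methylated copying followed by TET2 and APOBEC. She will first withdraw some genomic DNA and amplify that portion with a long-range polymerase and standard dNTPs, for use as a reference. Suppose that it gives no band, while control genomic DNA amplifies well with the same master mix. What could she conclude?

A failed long PCR within a base-conversion workflow recalls a known difficulty. Heavily converted long templates can fail under routine conditions, for reasons not understood, and can be rescued by including 5-methyl-dCTP in the amplification. In those circumstances, a blank lane says little about sample quality.

That difficulty concerns DNA that has been converted. Her portion is withdrawn before any treatment, so it is ordinary genomic DNA, just like the control, and the usual interpretation holds.

The control shows that the mix and programme work. She should suspect her sample, with insufficient or fragmented DNA, an inhibitor or a primer-site variant as the main candidates. She can check its concentration and size, test a dilution, and repeat the reference PCR with standard dNTPs.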